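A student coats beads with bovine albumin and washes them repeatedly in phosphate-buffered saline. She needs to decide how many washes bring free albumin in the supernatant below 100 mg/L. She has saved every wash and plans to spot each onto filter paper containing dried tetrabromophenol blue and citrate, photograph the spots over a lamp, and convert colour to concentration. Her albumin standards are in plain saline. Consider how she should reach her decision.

Most people would first borrow a pH 3 dipstick formula and stop washing when the spots look yellow.

**1. Why might that stop the washing too soon?**

That acidity can shrink the slope on paper two- to threefold, so residual protein resembles the blank. A better starting point is pH 4 citrate at 100–250 mM, dried separately from 5–10 mM dye.

**2. How should she choose the final paper?**

The best pH is not firmly established, so she should run triplicate curves at pH 3, 4 and 5 together and read the red channel at 15 minutes. She should judge slope, linear range and detection limit (3.3 × SD of intercept ÷ absolute slope), rather than blank colour. That limit must lie well below 100 mg/L.

**3. Should she add extra citrate to counter the phosphate?**

She should add only what is needed, because excess flattens the response. Phosphate can inflate readings, so she should compare standards in wash buffer and saline, adjust citrate strength, and recheck pH. Once spiked washes read correctly, she can identify the first wash reliably below her threshold.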